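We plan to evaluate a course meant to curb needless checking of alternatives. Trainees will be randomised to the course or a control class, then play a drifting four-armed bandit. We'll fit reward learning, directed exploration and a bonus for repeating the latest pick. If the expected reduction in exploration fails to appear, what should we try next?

Most people would suspect self-selection, but you are randomising. I would look at your stipulation that only the latest pick encourages repetition, since fits compensate for false stipulations wherever they have freedom. In protein NMR, forcing two states to share a relaxation rate can make binding look far too weak while the curves still match.

People return to older picks too, and your model will read those returns to familiar arms as low exploration. If the course also breaks habits, fitted exploration gets an upward push, and successful training could look useless. For a course, that is only a possibility to test.

Test it by replacing the single-pick bonus, which can miss much perseveration, with an exponentially fading record of every pick. Estimate group differences in its weight and update rate together with exploration and inverse temperature. Cross-validate both versions using either Kalman uncertainty or a tally of distinct alternatives since each arm's last use, a competitive substitute, and report how the course effect varies.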